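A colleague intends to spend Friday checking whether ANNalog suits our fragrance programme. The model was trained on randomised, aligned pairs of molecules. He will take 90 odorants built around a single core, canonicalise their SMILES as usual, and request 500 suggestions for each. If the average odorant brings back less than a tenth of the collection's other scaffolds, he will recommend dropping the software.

A sequence model responds to the order in which atoms are written, so recall reflects the string as well as the molecule. On a shared-core orexin-2 antagonist series, well-sampled ANNalog would fail his threshold with canonical inputs, at about a twentieth, yet pass with core-first inputs, at about a fifth. Forcing the core takes it close to a quarter.

The main revision is therefore to rewrite the odorants. He should match the core, renumber atoms at random and keep a non-canonical string that _smilesAtomOutputOrder shows to begin with that core. He should also fix those tokens as the start of each output, provided they freeze nothing he wants varied, and raise his budget to 5,000 multinomial samples. Each input's own scaffold should stay out of both sides of the fraction.

Odorants are far enough from that series to warrant a check. Friday should go to comparing recall and core retention on thirty of them, with equal sampling for canonical, randomised core-late, core-first and forced-core runs. He should apply his threshold to the winner.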